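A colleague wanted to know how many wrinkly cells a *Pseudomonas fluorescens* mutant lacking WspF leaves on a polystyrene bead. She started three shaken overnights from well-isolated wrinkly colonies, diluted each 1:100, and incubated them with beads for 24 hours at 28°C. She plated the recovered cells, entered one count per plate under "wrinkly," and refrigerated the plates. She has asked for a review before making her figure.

The column heading assumes a purity that neither colony picking nor attachment ensures. Two days can be enough for roughly one to two colonies in five to be smooth, although that estimate may not transfer to her allele. She should retrieve the plates, recount by morphotype, and give total counts, wrinkly counts, and smooth colonies as a share of the total for each replicate. She should then repeat the assay, scoring both the overnight and the bead harvest. Her present plates cannot reveal whether any mixture arose before the beads were added.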